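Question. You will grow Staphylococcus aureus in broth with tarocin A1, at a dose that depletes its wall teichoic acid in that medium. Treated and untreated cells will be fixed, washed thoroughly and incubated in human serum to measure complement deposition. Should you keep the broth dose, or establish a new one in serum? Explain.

Model answer. Direct interference with complement by the drug is an obvious concern, but washing removes free drug beforehand.

The design also appears to carry a dose from laboratory medium into a body fluid. Such transfers often overestimate inhibition, because organisms can withstand more in natural surroundings. Living, non-dividing S. aureus in serum, for instance, accumulates excess D-alanylated teichoic acid despite 128 µg/ml of the export inhibitor targocil, although first-step inhibitors prevent this. An ineffective block would make the polymer seem irrelevant.

That problem requires the drug to act on living cells in the new environment. These cells are fixed before they meet serum and can synthesise nothing there. The inhibitor does all its work in the medium for which its dose is established.

Keep the broth dose, fix both groups identically, and compare complement deposition on equal numbers of cells.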